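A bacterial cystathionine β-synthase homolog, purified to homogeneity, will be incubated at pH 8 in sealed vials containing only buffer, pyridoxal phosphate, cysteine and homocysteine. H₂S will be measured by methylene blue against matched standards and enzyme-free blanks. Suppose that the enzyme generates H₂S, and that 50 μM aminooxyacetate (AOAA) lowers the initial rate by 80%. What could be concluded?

An inhibitor is being judged by a net yield, which is ambiguous whenever it can also act on a second process affecting that yield. In Shewanella oneidensis cultures, apparent homologs of this enzyme are really cysteine synthases. AOAA raises H₂S there, probably because it stops CysK consuming the sulfide that another enzyme makes.

That distortion needs a separate source and a susceptible sink. These vials hold one enzyme, shown by the blanks to generate H₂S, and they lack O-acetylserine, the substrate with which cysteine synthases capture sulfide. There is no second enzyme whose inhibition could enter the difference.

The usual reading therefore holds. Subtract the blanks and calculate inhibition as one minus the ratio of treated to untreated rates. The protein produces H₂S from these substrates, and 50 μM AOAA inhibits that activity by 80% under these assay conditions.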